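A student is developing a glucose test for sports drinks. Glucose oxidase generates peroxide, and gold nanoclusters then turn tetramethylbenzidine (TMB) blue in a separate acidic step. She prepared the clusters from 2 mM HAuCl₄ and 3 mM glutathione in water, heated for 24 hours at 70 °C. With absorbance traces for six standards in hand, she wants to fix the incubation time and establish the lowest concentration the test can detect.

First grow a replacement batch with the mixture brought to pH 10 before it is heated, using about seven NaOH equivalents per gold.

**1. Why not work from the existing traces?**
They describe a catalyst formed near pH 2, which works at around a thirtieth of the rate of one formed in base. Both incubation time and detection limit depend on that rate. Normal mass and ligand measurements would give her no warning.

**2. How does she confirm the improvement?**
Support for the effect is still narrow, so she should test both batches at matched gold in TMB with 1 M peroxide near pH 3. She compares their initial slopes at 652 nm after subtracting a cluster-free blank.

**3. How does she then obtain her two numbers?**
She reruns the standards with the faster clusters, keeping the colour step acidic, and chooses a time at which the calibration is linear. The detection limit is three standard deviations of the glucose-free blank divided by the calibration slope. She must measure this, since the complete test may improve less than the catalyst.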